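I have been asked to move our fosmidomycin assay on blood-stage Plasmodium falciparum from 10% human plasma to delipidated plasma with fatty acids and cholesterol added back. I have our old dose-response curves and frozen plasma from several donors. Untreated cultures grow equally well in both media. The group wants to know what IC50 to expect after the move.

Equal growth tells me little here. The parasite normally makes its own isoprenoids, but once fosmidomycin blocks synthesis, prenols salvaged from the medium help sustain protein prenylation. Even 10% plasma supplies enough to blunt the drug, probably as geranylgeraniol. Fatty acids and cholesterol cannot substitute, so I should expect the IC50 to fall roughly threefold.

That estimate has thin support, and I need to check it in our line. I'll split each donor's plasma, delipidate one portion and dialyze out the solvent. Its medium gets 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. I'll center twofold dilutions on a third of our old IC50, cover sixteenfold each way and adjust until I see both plateaus. Running the pairs together, I'll calculate IC50(whole)/IC50(delipidated) per donor and take the geometric mean. An arm with 5 µM geranylgeraniol and higher drug doses will show whether salvage operates.

I mustn't label the new value "salvage-free," since extraction leftovers or red cells may still supply prenols. Lipid-rich albumin won't give me that baseline either, because it carries geranylgeraniol too.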